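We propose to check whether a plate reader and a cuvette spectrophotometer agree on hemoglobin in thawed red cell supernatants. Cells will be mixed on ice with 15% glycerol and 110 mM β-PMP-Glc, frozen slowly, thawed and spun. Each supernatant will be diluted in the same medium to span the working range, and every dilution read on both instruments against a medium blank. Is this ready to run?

Background absorbance from the additive is the natural objection, but your blank covers it. I also noticed that a protectant meets the cells only in the cold, which matters when its effect depends on conditions before freezing. For reasons still unknown, this ice recrystallization inhibitor helps after 5–10 minutes at room temperature, but drops integrity 10–20 percentage points below glycerol alone after cold or skipped incubation. Your cells may well suffer that loss.

To mislead you, however, it would have to enter a judgment about survival or differ between the things compared. Both instruments receive the same liquid, and extra lysis only changes how far you dilute it. Mix on ice as proposed, and compare the paired readings.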